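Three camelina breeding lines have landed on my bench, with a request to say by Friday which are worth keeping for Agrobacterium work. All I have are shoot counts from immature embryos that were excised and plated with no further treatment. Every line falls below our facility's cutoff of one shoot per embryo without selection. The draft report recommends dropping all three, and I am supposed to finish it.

I cannot reject them on these counts. The draft treats untouched embryos as the best case, but pricking followed by inoculation can yield around five times as many shoots in camelina. Inoculation alone may add nothing, and pricking alone can show less than half the combined yield, so I need both on the same embryos.

For each line, I will prepare at least three dishes of 20 pre-cultured embryos, prick the hypocotyls three to five times, and immediately vacuum-inoculate with our actual strain. As material allows, I will add matching untreated, pricked-only, inoculated-only, and pricked mock groups to see where any gain comes from. After 48 hours of co-cultivation, everything gets ten weeks of regeneration with 150 mg/L Timentin and no hygromycin.

Then I will divide adventitious shoots by starting embryos, average across dishes, and apply our cutoff to the combined treatment.

I will not simply multiply the old counts by five. The effect is thinly documented, and some genotypes may lose shoots after infection. Friday's report will recommend holding all three pending this test.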